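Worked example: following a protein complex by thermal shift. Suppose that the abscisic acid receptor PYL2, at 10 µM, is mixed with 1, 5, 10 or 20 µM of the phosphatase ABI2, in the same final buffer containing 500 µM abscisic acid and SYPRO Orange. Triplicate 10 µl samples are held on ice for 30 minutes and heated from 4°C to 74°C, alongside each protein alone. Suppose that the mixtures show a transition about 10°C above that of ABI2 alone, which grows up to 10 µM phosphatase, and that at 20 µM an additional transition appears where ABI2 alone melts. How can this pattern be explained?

Hormone-bound PYL2 forms a roughly 1:1 complex with ABI2 that stabilises the phosphatase by about 10°C, and the additional transition at 20 µM comes from excess, unbound ABI2.

At 500 µM, abscisic acid essentially saturates the receptor, closing its gate loop and creating the surface that docks tightly into the phosphatase active site. With 1, 5 or 10 µM ABI2, there is enough receptor to bind nearly all of it, so the higher transition grows with the amount of complex. At 20 µM, the receptor is used up, leaving about 10 µM complex and 10 µM free phosphatase.

Could concentration alone have shifted ABI2's melting temperature? Such effects are usually a few degrees at most, and aggregation tends to lower the value. More decisively, the buffer is constant, and the extra transition at the highest concentration falls exactly where ABI2 alone melts. A concentration effect would move one transition progressively, whereas two populations appearing once ABI2 exceeds PYL2 is the signature of saturable binding.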